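You might take every patch of Gag protein in a chick embryo for cells infected by your gene-delivery virus. You could be wrong, because chickens inherit viral sequences that also make Gag.

In worms, you might blame poor egg laying on your mutation. Yet two copies of a transgene used to stimulate the egg-laying neurons sometimes disturb their development, and nobody knows why. Both times, something the stock brought along is charged to the experiment.

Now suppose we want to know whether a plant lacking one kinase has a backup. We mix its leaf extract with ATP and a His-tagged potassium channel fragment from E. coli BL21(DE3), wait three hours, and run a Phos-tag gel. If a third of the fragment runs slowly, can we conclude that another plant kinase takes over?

We are assuming that a standard stock contributes nothing, and whatever it does contribute will pass for our result. The bacterium is our embryo, and the slow band is our Gag patch. We could end up hunting a backup that doesn't exist.

A fragment with no kinase domain can leave E. coli already phosphorylated, probably by host enzymes. How often is unknown, so run your batch with and without alkaline phosphatase. If a slow band disappears, treat the batch, repurify on nickel resin to remove the untagged phosphatase, and recheck. Then stop one complete reaction at time zero. Only a rise above that lane's shifted fraction argues for a backup.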